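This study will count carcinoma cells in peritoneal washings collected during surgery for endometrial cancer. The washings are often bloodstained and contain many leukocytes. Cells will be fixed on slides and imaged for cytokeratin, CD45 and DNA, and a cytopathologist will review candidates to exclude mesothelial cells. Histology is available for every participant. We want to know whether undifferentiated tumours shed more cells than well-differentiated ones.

Undifferentiated tumours often contain little cytokeratin. Pooled direct conjugates could miss roughly nine in ten such cells, mimicking reduced shedding, because recognising many isoforms does not guarantee brightness. We will therefore apply unlabelled mouse IgG1 primaries (CK3-6H5, AE1 and AE3), then Alexa Fluor 488 anti-mouse IgG1, several molecules of which bind each primary. CD45 will be stained with the IgG2a clone 5B1, which this secondary ignores. Performance in washings is unestablished, so we will first measure recovery of a weakly expressing spiked line. Cells without cytokeratin will remain undetectable.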